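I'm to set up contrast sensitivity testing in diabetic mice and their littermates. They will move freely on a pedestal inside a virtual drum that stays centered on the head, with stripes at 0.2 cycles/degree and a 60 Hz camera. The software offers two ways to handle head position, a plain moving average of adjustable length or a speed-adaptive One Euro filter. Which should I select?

Either would deal with jitter. But this signal also gets displayed to the creature producing it. In that arrangement an abrupt adjustment can become a stimulus, provoking the movement that calls for the next adjustment.

What would my mouse see? After a quick sidestep, the drum would catch up, with bars swelling on one side and shrinking on the other. That probably looks like something looming, and it can set off a cycle of flinch, shift and flinch. The One Euro filter smooths least during sudden movements, so it would pass exactly those shifts. Time spent flinching could be scored as failure to see faint stripes, and if one group is jumpier, I might blame its retinas.

I'll take the moving average and accept its lag deliberately. Forty frames gives about 0.7 seconds on this camera, which is only a starting guess. It will apply to the drum's center alone, leaving rotation and scored head angles untouched. In a pilot with live mice from both groups, I'll plot head and center together and extend the window until they stop setting each other off. That one window will then serve for the whole experiment.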